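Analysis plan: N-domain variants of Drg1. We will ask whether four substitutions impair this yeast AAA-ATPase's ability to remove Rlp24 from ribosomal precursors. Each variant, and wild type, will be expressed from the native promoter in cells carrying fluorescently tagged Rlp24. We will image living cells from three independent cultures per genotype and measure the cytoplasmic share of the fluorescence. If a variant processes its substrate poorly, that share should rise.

Each variant will be compared directly with wild type. When Drg1 is purified for biochemical assays, including ADP in the buffers changes which variants look defective, even with ATP in the assay, so such work needs preparations made with and without ADP. Here Drg1 stays inside living cells and has no purification history to influence the result. We will therefore average the cytoplasmic share within each culture, treat cultures as replicates, and apply Dunnett's test against wild type. Variants with a significant increase will be reported as impaired in Rlp24 recycling.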